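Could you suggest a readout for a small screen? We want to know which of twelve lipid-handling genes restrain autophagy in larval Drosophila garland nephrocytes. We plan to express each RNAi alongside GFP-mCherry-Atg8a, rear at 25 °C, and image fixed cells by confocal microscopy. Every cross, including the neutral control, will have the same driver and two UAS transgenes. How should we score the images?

The usual worry is that an extra transgene dilutes the driver, but your crosses are matched for that. I would think instead about judging a process from a single picture of something it consumes. What you see depends on departures as well as arrivals, so heavy traffic can leave little on view. Among mouse abdominal macrophages, the cells with less fat transporter on their surface can take up more fat, possibly because they keep transporter inside until warmed.

Your reporter may also be scarce where activity is greatest, though by destruction. Nephrocytes are highly degradative, and inducing autophagy can dim them, probably because they digest the reporter so quickly. Counting bright puncta could make your best hits look like autophagy failures.

Expect that you may get neither large, scorable vesicles nor dependable mCherry. Measure background-subtracted GFP over each whole cell, average within each of five to ten larvae per genotype, and divide by the control mean. Values below one suggest more autophagy. Labs differ on this behaviour, so first check that Tor RNAi lowers GFP and Atg5 RNAi raises it. Since reduced synthesis could also dim a cell, confirm your strongest hits by electron microscopy.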